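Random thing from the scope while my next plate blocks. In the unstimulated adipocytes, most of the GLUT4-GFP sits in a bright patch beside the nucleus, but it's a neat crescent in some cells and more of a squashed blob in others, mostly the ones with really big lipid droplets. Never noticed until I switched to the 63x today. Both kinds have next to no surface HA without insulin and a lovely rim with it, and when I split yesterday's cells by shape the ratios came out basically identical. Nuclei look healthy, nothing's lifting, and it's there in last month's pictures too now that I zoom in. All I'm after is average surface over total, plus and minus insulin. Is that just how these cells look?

Yes, that's just how they look. The bright patch is the normal perinuclear GLUT4 pool, in the trans-Golgi network, recycling endosomes and nearby storage vesicles. It forms a crescent when it has room to wrap around the nucleus and gets squashed when big droplets crowd it. The 63x simply resolves it better.

Both shapes have low basal surface HA, respond to insulin and give the same ratios, so pool them and carry on with your usual background-subtracted surface HA over whole-cell GFP. If you quantify at 63x, just set the exposure so the brightest patches don't saturate, since clipping them underestimates total GFP and inflates the ratio.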